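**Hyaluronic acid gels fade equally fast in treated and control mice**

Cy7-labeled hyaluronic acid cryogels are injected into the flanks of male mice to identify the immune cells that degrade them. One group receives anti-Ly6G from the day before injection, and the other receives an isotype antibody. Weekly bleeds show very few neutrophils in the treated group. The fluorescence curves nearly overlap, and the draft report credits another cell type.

**Possible cause:** Surviving neutrophils keep reaching the gel and may produce enough oxidant to degrade it. Overlapping curves therefore establish neither dispensability nor compensation.

**Check:** Count explant neutrophils with intracellular Ly6G staining on day 1 and near the control half-life. Divide treated counts by control counts. Any remainder could be sufficient.

**Remedy:** The first two tests matter most.

1. Compare gp91phox-deficient males with normal males of the same background, recording the half-life and any plateau in baseline-normalized signal. Losing the oxidative burst can nearly halt degradation even where depletion barely slows it.
2. Irradiate mice and transplant stem cells. Sample gels during the plateau and as fading begins, looking for returning neutrophils.
3. Confirm that hydrolytically degrading oxidized alginate disappears equally fast in irradiated and healthy mice.

**Reporting:** Describe the neutrophils' role as unresolved until these tests are done. Blocked degradation in deficient mice, plus resumption with neutrophil return, supports a key role for functional neutrophils. The underlying evidence is narrow and does not exclude macrophages. Neutrophil-restricted deletion or rescue would test specificity.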